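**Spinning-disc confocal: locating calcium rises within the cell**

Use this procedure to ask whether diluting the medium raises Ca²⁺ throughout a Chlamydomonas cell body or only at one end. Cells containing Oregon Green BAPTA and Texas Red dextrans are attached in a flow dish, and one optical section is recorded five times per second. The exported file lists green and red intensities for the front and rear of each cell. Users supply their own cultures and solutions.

1. Bring a wild type with an intact wall. Choosing wall mutants for extra swelling can leave you no spikes to map, however well they respond to NaCl. Few strains have been examined, so verify yours against walled cells.
2. Flush quickly with 50 µM CaCl₂ in deionized water. Merely adding an equal volume of water is too weak a shock.
3. Flag regions whose green/red ratio stays over 3% above baseline for at least two frames. Most genuine peaks never reach 10%. Apply the same rule to unshocked cells to gauge noise.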